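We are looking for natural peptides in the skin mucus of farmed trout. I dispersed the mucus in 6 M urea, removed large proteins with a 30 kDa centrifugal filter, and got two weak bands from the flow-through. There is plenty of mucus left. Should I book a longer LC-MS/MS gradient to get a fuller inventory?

Revisit the extraction first, because no gradient can find peptides that never crossed the filter. Urea by itself underrecovers peptides from wound fluid, and you should check whether mucus shares that weakness.

Divide one batch into three portions in 6 M urea. Supplement one with 0.05% RapiGest and another with 0.1% trifluoroacetic acid, both as final concentrations. Wait half an hour, filter, and compare them on one gel and with identical instrument settings. Extra bands would mean your first preparation understated the inventory. Adopt the condition yielding the most distinct peptides.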